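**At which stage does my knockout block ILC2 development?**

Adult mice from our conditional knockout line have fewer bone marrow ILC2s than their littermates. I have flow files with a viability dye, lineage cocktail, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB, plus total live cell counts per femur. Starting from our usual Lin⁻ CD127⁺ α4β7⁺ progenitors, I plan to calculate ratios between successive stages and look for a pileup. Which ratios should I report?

**Best answer**

Rebuild the populations before calculating ratios. α4β7 is high on uncommitted ILC progenitors (ILCPs), drops as IL17RB comes on, and remains low as PD-1 disappears. Late committed precursors could therefore pile up outside your gate, leading you to place the block at the wrong stage.

1. Gate live singlets negative for CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 and Ter119.
2. Take CD127⁺ CD135⁻ events, whatever their α4β7 level.
3. Count ST2⁺ ILC2s separately, and carry forward ST2⁻ IL18Rα⁺ events. IL18Rα goes off only after ST2 comes on, so an IL18Rα-low gate would discard the precursors. Leave CD25 ungated, since roughly one ILC2 in twenty lacks it and could pass for a precursor.
4. Display PD-1 against IL17RB. ILCPs are PD-1⁺ IL17RB⁻, early committed precursors are double positive, and late ones are PD-1⁻ IL17RB⁺.
5. Place boundaries using fluorescence-minus-one controls. ILCPs show what positive PD-1 and IL18Rα staining looks like, and ILC2s do the same for ST2 and IL17RB.

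For each mouse, cells per femur = (subset events ÷ live singlet events) × live cells per femur. Report those counts alongside the early/ILCP, late/early and ILC2/late ratios. More late precursors with fewer ILC2s would suggest a block before ST2 acquisition, although altered survival or exit from marrow could contribute.

The stage order comes from a single study, so check your assignments. Overlay α4β7, expecting high ILCPs and low late precursors, and backgate to measure the old gate's losses in each genotype. In fresh marrow, confirm that the late fraction lacks T-bet and RORγt. GATA3 cannot settle the stage because ILCPs already express it strongly. Finally, grow sorted control cells on OP9-DL1 with 20 ng/ml IL-7 and 50 ng/ml SCF for five days. Most progeny should be CD25⁺ ICOS-high, though proving that each cell is committed takes clonal assays.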